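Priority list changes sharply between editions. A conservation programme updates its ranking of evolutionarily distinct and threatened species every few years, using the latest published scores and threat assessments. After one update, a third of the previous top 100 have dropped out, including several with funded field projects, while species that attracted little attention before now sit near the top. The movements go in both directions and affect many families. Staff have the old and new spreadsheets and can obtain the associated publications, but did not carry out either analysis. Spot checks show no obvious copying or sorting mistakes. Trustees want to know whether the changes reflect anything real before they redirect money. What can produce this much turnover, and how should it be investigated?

Turnover this broad most likely reflects a changed method or phylogeny. EDGE2, published in 2023, for example, incorporates relatives' extinction risk and treats uncertainty differently. New dates, taxonomic splits and estimated placements of unsequenced species also shift scores. Scores imputed for species missing from the tree can run high or low, depending on method and clade. Red List changes come next, and many reflect better knowledge rather than real decline or recovery.

Compare the publications' methods first, then reconcile names. Imputation bias is inconsistent, so check whether imputed species moved more than tree-derived ones. Recalculate on complete dated trees, swapping the tree, threat categories and formula one at a time to see which drives the movement. If that isn't possible, ask the authors, and check IUCN's recorded reasons for category changes. Look at scores too, since near ties around rank 100 exaggerate turnover.

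Trustees should maintain existing funding meanwhile, then favour species that rank highly under both approaches or have demonstrably declined, seeking independent evidence wherever an imputed score decides a place.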